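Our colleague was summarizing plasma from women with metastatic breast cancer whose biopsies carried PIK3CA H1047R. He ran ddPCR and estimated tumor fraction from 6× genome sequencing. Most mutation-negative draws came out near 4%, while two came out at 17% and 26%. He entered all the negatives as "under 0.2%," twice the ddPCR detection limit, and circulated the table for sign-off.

Measure the sequencing pipeline's floor before overwriting any estimate. Run ichorCNA, with unchanged settings, on healthy samples withheld from the normal panel and on patient samples whose low burden is supported by separate evidence. Healthy plasma can score several points below such patient plasma, so it is insufficient alone. Then split the ddPCR-positive draws into allele fraction quartiles and correlate the two measurements within each.

If estimates stay around 4% while allele fractions keep dropping, his cluster lies on a plateau and should be reported as unquantifiable. That can happen even at this depth with low-purity initialization, although many datasets show no such plateau.

The two high draws need different handling. His 0.2% ceiling assumes that the PIK3CA assay sees all circulating tumor DNA, which a positive biopsy does not guarantee. If both clearly exceed the measured floor, he should restore them and flag them as possible ddPCR misses. Matching chromosome changes in tissue or adjacent draws, along with a compatible clinical course, would support that reading. He should leave the cause open, because clonal evolution is only one unproven explanation.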